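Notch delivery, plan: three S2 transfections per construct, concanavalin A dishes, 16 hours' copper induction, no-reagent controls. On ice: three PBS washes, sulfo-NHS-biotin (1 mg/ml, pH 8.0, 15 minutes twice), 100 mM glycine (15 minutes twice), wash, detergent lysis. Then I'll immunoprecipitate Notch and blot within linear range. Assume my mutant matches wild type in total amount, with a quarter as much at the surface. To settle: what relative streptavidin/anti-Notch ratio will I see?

I'll follow Notch from the end of induction, when some is on the surface and the rest is in the secretory pathway or endosomes. Ice essentially stops exchange between those pools, and concanavalin A holds the cells through the washes. The charged reagent then labels exposed lysines. Any poorly accessible Notch underneath the cells should be a similar fraction for both constructs.

Could the reagent reach internal Notch? It would in damaged cells, and that would raise the mutant's signal proportionally more. As a rough illustration, if wild type has 20% at the surface and the mutant 5%, labelling 1% of the internal pool gives about 6/20.8, or 0.29. Reaching 0.5 would take about 9% leakage. A much smaller surface pool would be more sensitive, but healthy, attached S2 cells should remain intact for 30 cold minutes at pH 8, and loose dead cells are partly washed away. Labelling at lysis is also unlikely, because roughly 2 mM reagent has been removed, quenched twice with 100 mM glycine and washed out before detergent arrives.

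Next I ask whether the label stays with the protein I precipitate. Calcium depletion can separate the extracellular portion of cleaved Notch from its membrane-bound partner, taking the biotin with it. However, fly Notch is largely full length, and there is no chelator in the listed cell washes, so I don't expect much loss, let alone a loss specific to one construct. Immunoprecipitation then collects labelled and unlabelled molecules alike, and recovery cancels when I divide the two signals for the full-length band.

I'd expect the mutant's streptavidin/anti-Notch ratio to be about 0.25 of wild type after background subtraction, with similar anti-Notch bands and a roughly fourfold weaker streptavidin band. A few permeable cells might nudge it towards 0.3 without changing the interpretation.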